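If you cultured heart tissue, you would assume that a poor second harvest meant it had run out of cells. But in serum-free medium, cells can keep emerging and simply fail to attach. The enzyme used for the first harvest has probably taken the dish's sticky coating with it.

An immunologist can be fooled too. She mixes antibody fragments with a vaccine protein, purifies the complexes, and finds one site unoccupied. Weakly binding fragments possibly sat there and fell off along the way. Each method seems to erase something that the experimenter was counting on.

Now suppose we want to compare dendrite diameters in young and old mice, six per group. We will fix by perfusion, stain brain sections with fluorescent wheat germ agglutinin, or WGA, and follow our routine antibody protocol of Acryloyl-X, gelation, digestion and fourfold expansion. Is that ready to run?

Ask what has to survive the processing. Digestion and washing favor firmly attached molecules, so success with those tells you little about the rest. Our coating, our slipping fragment, is WGA. It can be poorly retained, probably because it is short of the lysines that Acryloyl-X reacts with. Faint dendrites would drop out of our sample, however good the sections looked beforehand.

So we pilot first, particularly as the experience of other labs is mixed. And unlike the cell culturist, we act before the enzyme does. Try biotinylated WGA at 5–20 micrograms per milliliter overnight, wash, and give acrylamide-modified streptavidin at 10–20 overnight. That copolymerizes, recording where the WGA was. Anchor, gel, digest, wash, and add one micromolar biotin-coupled fluorophore. Check it beside a directly labeled section and one without WGA before committing twelve brains.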